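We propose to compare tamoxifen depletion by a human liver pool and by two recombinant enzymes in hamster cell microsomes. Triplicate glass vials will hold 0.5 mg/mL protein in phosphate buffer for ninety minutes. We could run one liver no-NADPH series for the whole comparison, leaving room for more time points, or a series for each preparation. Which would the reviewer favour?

My concern is that activity is inferred from what can no longer be found. Every route of disappearance enters such a figure, and subtraction works only if the blank suffers the same side losses. Sludge tests show the danger: dissolved carbon that vanishes is scored as biodegraded, though some probably just sticks to solids or glass.

Here the side loss is tamoxifen that goes missing without NADPH. Limited evidence puts it higher in liver than in hamster microsomes, for unknown reasons. Your liver control could therefore subtract too much and make a working recombinant enzyme seem inactive. Borrowing the other way could invent all the liver turnover.

Please choose the second design. Backgrounds can differ by tens of percentage points despite glass and equal protein, so a shared series justifies no estimate, however tentative. Measure parent at zero and every sampling time, with and without NADPH, in all three preparations. Calculate depletion within each pair, and add non-expressing host microsomes with NADPH to check for host activity.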